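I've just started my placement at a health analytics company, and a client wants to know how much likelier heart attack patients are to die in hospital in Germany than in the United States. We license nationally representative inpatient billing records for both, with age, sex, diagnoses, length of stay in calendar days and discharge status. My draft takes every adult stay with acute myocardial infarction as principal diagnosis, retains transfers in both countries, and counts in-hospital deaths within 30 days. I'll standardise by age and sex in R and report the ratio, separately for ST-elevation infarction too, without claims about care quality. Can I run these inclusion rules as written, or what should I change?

We are comparing death rates of very roughly five to ten percent, so anything that moves one death per hundred stays matters. Sampling error will be tiny with national files, and standardisation handles age and sex. The larger question is who gets an inpatient record at all.

Infarction deaths are concentrated in the first hours. In the United States, someone who dies in the emergency department before an admission order generally leaves no inpatient bill. In Germany, a comparable patient is much more likely to be billed as an inpatient. Suppose both countries truly lose eight patients per hundred, but two die before American admission. We would report about 1.3 with identical outcomes. Those figures are illustrative, but the distortion could rival the difference we are looking for, especially in ST-elevation infarction, where early deaths weigh most.

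We cannot recover the missing deaths from these files, but we can start counting at a point when both systems have admitted nearly everyone. Calendar-day length of stay lets us drop stays that end on the admission date, survivors and deaths alike. That discards real early deaths and narrows the question, and midnight is an imperfect boundary, but the populations become much more comparable.

Transfers count some people twice, although a ten percent difference in duplicate stays shifts the ratio only about ten percent, and deleting transfers selectively removes survivors or referred cases. We can keep them and report per stay. Longer German stays also capture more late deaths, but that is part of dying in hospital, which is what the client asked about.

We should change one rule: exclude stays ending on the admission date in both countries, including for ST-elevation infarction, checking how each file codes those stays. Label the ratio as in-hospital mortality per stay among patients still hospitalised after admission day. I am fairly confident that missing American emergency department deaths risk inflating the draft's ratio, though these files cannot establish by how much.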